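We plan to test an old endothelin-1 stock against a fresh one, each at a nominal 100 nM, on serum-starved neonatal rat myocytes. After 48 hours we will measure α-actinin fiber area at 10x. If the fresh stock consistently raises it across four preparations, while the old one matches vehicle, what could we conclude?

Activity is being judged by a downstream consequence, which misleads if cells can respond without reaching that stage. Mouse tumor cells, for instance, can take up a therapeutic virus yet never light its fluorescent reporter. Human stem cell-derived cardiomyocytes pose such a problem: endothelin-1 can strongly induce NPPA and NPPB while fiber area falls, so their negatives need transcript measurements.

These, however, are neonatal rat myocytes, in which fiber area tracks hypertrophic gene expression, and the fresh stock would show that these preparations respond visibly to this very agonist. Read the result as usual. The old stock fails to deliver the expected stimulus at its nominal concentration, and should be replaced.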